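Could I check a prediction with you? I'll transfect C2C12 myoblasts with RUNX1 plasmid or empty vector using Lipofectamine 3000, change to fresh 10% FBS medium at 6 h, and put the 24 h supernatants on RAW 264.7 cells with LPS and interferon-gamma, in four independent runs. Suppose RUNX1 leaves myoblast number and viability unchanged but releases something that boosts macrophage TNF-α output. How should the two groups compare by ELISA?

The macrophages given RUNX1 supernatant should show more TNF-α than those given empty-vector supernatant. I did wonder about leftover Lipofectamine, plasmid DNA or stress signals, since RAW cells can respond to those. But to create or hide a difference, they would have to differ appreciably between your groups. Both get the same transfection, the 6 h medium change removes most free complexes, and equal myoblast number and viability mean similar nutrient use and debris. Any such effect should shift both groups together. So expect a substantial LPS and interferon-gamma response in each, with RUNX1 higher by an amount that depends on the factor's potency, and compare them pairwise across your four runs.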